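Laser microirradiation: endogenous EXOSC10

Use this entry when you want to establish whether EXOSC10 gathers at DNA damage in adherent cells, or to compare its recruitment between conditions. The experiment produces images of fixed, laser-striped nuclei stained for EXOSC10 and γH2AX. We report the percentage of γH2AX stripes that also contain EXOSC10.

Simply irradiating and staining tends to miss stripes, because nucleoli hold most of the signal. Step 3 matters most.

1. Stain undamaged cells to confirm that nucleoli dominate. If they do not, omit the drug.
2. Give 10 µM BrdU overnight to sensitize DNA to the 365 nm laser.
3. **Add 40 nM actinomycin D one hour before irradiation.** Inhibiting RNA polymerase I frees EXOSC10 into the nucleoplasm. Avoid high doses, which also inhibit polymerase II and impair recruitment.
4. Stagger dishes and keep the drug in replacement medium, so that exposure is equal.
5. Irradiate, fix at 30 minutes, when stripes are known to be detectable, and co-stain. Score 20–30 cells per preparation across three experiments.
6. Include a drug-only dish to check redistribution and background γH2AX, since actinomycin D intercalates into DNA.
7. Irradiate a drug-free dish too, because the improvement is known only qualitatively, in HeLa. For other lines, find the lowest dose that releases the protein.
8. Omit the pretreatment from RPA, RAD51 and repair assays, which nucleolar stress could disturb.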